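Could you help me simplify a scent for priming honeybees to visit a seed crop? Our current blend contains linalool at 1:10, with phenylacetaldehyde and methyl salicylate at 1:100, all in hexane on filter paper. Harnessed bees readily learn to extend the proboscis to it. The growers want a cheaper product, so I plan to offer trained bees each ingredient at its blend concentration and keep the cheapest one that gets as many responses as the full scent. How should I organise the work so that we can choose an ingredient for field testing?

Before choosing, test all three ingredients at 1:1000. Proboscis extension is all or nothing, and a strong puff can probably release it even from a weak memory. At your blend concentrations, all three could look as good as the full scent, and you might buy one the bees barely learnt.

1. Make up each ingredient at 1:1000, 1:100 and 1:10. The first matters most, being tenfold below your weakest training concentration.
2. Check that separate bees can learn and discriminate each at 1:1000, so that you do not reject an ingredient merely because it was undetectable.
3. Pilot the series on your rig. Go lower if everything matches the blend, or try an intermediate dilution if all responses vanish. Repeat this if you change solvent.
4. Train at least 30 bees per blend, with three rewarded trials ten minutes apart and another next morning.
5. Test ingredients unrewarded, weakest dilution first, in random order within each level. Between tests, reward the blend for just 0.5–1 second to limit extinction without satiating the bees. Analyse those that keep responding to it, and report exclusions.
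6. Add groups with each other ingredient dominant, and one with equal ratios. If the advantage follows concentration, it reflects your recipe's proportions.
7. Run Cochran's Q, then nine McNemar comparisons against the blend at 0.05/9, or 0.0056. Examine the proportions as well, because nonsignificance does not show equivalence.

Shortlist whatever stays close to your current blend at the informative dilution, and only then consider price. Linalool is the likely candidate, but the evidence for this approach covers few odorants, so let your own tests decide. Later, stronger tests also follow extra training, which you can avoid by using separate groups per dilution. The ranking holds only for this blend, and whether one ingredient can prime crop visits remains a question for the field.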